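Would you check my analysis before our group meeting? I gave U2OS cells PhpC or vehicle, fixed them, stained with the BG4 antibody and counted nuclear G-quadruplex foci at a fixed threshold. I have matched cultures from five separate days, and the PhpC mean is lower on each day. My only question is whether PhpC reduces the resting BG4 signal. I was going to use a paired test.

Your paired test is appropriate. Direct comparisons can mislead when PhpC itself adds foci, as it may in pre-extracted cells stained with azMultiTASQ, where the higher background can obscure suppression of a stabilizer's effect. You used BG4, your counts fall, and there is no stabilizer response to separate out.

Divide each day's PhpC mean by its vehicle mean, test the log ratios against zero, and report the geometric mean ratio with its confidence interval. A reliable decrease shows reduced BG4 staining, consistent with quadruplex destabilization.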